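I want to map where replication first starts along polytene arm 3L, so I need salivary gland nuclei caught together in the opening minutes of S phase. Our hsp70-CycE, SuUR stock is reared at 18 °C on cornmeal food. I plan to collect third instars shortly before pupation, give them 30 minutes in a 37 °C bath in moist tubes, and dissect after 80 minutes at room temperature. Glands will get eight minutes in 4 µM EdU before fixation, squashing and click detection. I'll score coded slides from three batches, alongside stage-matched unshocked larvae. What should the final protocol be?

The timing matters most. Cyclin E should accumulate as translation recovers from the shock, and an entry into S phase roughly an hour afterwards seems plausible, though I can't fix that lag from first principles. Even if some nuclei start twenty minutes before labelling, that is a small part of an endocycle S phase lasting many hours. A much wider spread, however, would leave few nuclei in their opening minutes on any slide. So I should ask whether the shock is harsher than induction requires, given that heat also shuts down normal gene expression. The answer comes from limited experimental evidence, and I could not calculate it. After 37 °C, nuclei tend to enter late and out of step. After 35 °C, they begin at around 70 minutes and have nearly all entered by 90, possibly because transcription recovers more evenly.

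I'll lower the bath to 35 °C for the 30-minute pulse, keeping the 18 °C rearing and the larvae close to pupation. Eighty minutes at room temperature remains my working recovery, followed by eight minutes in 4 µM EdU. I'll check it first with samples at 70, 80 and 90 minutes, looking for uniformly early patterns, since complete labelling alone does not show synchrony. Then I'll score three coded batches at the best time against unshocked larvae.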